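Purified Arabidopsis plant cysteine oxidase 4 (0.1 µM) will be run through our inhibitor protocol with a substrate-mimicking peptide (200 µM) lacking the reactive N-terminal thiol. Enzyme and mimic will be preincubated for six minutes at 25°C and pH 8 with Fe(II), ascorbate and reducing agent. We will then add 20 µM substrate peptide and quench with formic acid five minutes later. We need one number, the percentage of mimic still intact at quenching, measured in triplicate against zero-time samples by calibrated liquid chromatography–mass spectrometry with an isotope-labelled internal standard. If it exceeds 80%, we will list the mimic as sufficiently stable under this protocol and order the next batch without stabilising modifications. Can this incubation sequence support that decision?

For this number to support the order, the incubation has to expose the mimic to what it will meet in use, and the measurement has to distinguish intact peptide from damaged peptide. So let's see where either could fail.

Removing the N-terminal thiol removes the enzyme's normal target, but it doesn't make the peptide inert. Iron, ascorbate and oxygen can generate oxidants that attack other residues, and a purified enzyme can carry a trace of protease. Those routes are all present in your incubation, though, so any damage they cause belongs in the result. You don't need to know which one was responsible.

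What about the two-thousandfold excess of mimic over enzyme? Losing 20% means losing 40 µM, or 400 turnovers per enzyme in eleven minutes. Slow enzymatic processing could easily pass that test. That would matter if you were claiming that the enzyme cannot modify the mimic, but you're only asking whether enough survives at these concentrations for this long.

Then there's the order of addition. The mimic gets six minutes without substrate and five with it, and it may suppress turnover and any associated oxidant production. But the same thing will happen in the inhibitor assay, because this is that protocol. A longer or harsher exposure would answer a different question.

Could the measurement hide a loss? Oxidation and cleavage change the mass, and you're quantifying the remaining parent against zero time, so you needn't find every product. Calibration and the labelled standard deal with response and ion suppression. Acid should stop the enzyme, and any iron chemistry lingering afterwards would not be expected to restore damaged peptide and produce a false pass. Triplicates with this method should resolve a 20% loss, with their spread showing whether a result is too close to call.

So yes, the sequence supports the decision as you've limited it. Run it as planned, and if more than 80% remains, list the mimic as sufficiently stable under this protocol and order it unmodified.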